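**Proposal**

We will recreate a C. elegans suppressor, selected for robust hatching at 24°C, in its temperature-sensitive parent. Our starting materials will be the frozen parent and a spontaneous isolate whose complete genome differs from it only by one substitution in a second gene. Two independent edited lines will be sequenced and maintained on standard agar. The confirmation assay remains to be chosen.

**Review**

One would ordinarily ask whether the lethal mutation has simply reverted, but the sole difference lies in another gene.

I also considered whether conditions that selected a strong survivor might be too severe for its reconstruction, leaving real activity below the threshold for survival. Suppressors from mutagenized animals can look inactive in this way, probably because editing leaves their helper variants behind.

That requires the isolate to have something that the edited lines will lack. Here it has nothing of the kind: making the substitution reproduces the very genotype that hatches at 24°C.

Use the ordinary assay at 24°C, with no temperature series. Shift parent, isolate and both edited lines at the same stage, and compare the fraction of embryos hatching per mother.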